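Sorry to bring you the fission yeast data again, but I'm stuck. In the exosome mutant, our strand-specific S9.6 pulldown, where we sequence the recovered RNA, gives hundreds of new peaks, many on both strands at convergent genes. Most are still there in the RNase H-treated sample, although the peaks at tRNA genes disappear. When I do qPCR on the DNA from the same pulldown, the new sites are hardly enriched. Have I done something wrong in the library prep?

Your library prep is probably fine, and the new peaks are most likely double-stranded RNA. Exosome mutants accumulate readthrough and antisense transcripts that can pair at convergent genes, and S9.6 pulls those duplexes down too. That explains the signal on both strands, the RNase H resistance and the weak DNA enrichment. Meanwhile, the disappearing tRNA peaks show that the pulldown and RNase H both worked.

For the next round, I'd do this:

- Treat the nucleic acid with RNase III before the pulldown, starting around 10 U per 10 µg for two hours at 37°C in magnesium buffer, then clean it up. Avoid RNase A, which can destroy hybrids.
- Run untreated, RNase III, and RNase III plus RNase H samples for both wild type and mutant.
- Before sequencing, check a few new sites and tRNA genes by RT-qPCR on the DNase-treated eluate. The new sites should collapse with RNase III, while the tRNA signal should persist until you add RNase H.

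If the new peaks survive, confirm the digestion with a double-stranded RNA control, or sequence the DNA from the pulldown instead, which largely sidesteps the problem.

Your existing data are still useful. Call peaks against the RNase H-treated sample and keep only those that drop reproducibly, as some real mutant-specific hybrids may be among them.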